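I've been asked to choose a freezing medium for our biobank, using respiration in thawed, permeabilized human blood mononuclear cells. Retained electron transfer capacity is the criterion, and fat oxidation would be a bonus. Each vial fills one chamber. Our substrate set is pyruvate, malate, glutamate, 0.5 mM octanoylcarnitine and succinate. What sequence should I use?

With scarce material, I'm tempted to load every input and call the result the upper limit. That gambles on none of them being a brake. If one is, my score mixes capacity with sensitivity to that input.

Here the doubtful one is octanoylcarnitine, which can pull uncoupled flux down in these cells. The size and cause aren't established, so I can't assume an equal loss across media. I could undervalue a good one.

Capacity is the criterion, so it gets the chamber: ADP, pyruvate, malate, glutamate, succinate, then uncoupler titrated to the plateau, with no octanoylcarnitine. Tacking it on afterwards wouldn't measure fat oxidation capacity. Where there's a second vial, I'll run that alongside, coupled, giving ADP and 0.1 mM malate before octanoylcarnitine and cytochrome c, and subtracting the low-malate rate.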